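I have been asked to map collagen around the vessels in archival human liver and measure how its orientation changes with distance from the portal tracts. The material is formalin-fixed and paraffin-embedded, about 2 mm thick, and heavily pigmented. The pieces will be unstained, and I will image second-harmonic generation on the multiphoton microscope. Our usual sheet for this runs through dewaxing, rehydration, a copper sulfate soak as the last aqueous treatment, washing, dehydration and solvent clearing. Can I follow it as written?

A copper soak just before clearing makes me stop and think. In thick archival human blocks prepared for solvent clearing, copper applied after immunolabeling suppresses the specific signal, while copper applied beforehand preserves it and removes most of the autofluorescence. Results differ between labs, so for an antibody job I would put copper first and check the order on spare tissue.

What would there be to lose here, though? One possible explanation is that copper quenches the bound fluorophore. Another is that the acidic buffer strips the antibodies or damages the label. Both require a label to be in the tissue when it enters the bath, and these pieces never receive one. My signal comes from the ordered structure of the collagen itself, and it is not fluorescence. There is no antibody to remove and no dye to quench.

So I have no steps to reorder. I will dewax, rehydrate, soak, wash, dehydrate and clear exactly as the sheet says, then collect the stacks and measure fiber orientation outward from each portal tract.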